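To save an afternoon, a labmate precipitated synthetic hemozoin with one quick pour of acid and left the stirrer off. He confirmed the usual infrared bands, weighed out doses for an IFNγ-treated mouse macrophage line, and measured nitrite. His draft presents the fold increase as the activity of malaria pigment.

His shortcut favors aggregated nanocrystals, which pass infrared checks but can roughly triple the IFNγ response where an equal mass of parasite-sized crystals doubles it. He should repeat the synthesis with stirring and dropwise acid, anneal unstirred at 70°C for 18 hours, and confirm uniform 0.8–1.0 µm crystals by electron microscopy before reassaying. Whether he overstated natural pigment is a separate question, since thin evidence suggests it can be more active than acid-precipitated material. To find out, he must put it beside the verified batch at equal heme doses.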